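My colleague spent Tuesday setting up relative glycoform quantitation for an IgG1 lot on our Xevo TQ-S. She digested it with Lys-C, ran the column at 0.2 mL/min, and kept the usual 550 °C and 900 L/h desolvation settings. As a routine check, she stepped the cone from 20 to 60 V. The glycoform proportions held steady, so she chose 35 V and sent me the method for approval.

I would not approve it yet. Steady proportions are compatible with equal sialic acid loss at every cone setting, because hot, fast drying gas can drive fragmentation on this instrument. She should resolve the native asialo glycopeptide, then integrate the asialo signal directly beneath the monosialylated peak. That area divided by the sum of itself and the parent area measures the damage. Next she should vary desolvation temperature, gas flow and the less influential capillary voltage in one factorial experiment, including substantially gentler settings, and keep the combination that minimizes damage while preserving usable signal.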